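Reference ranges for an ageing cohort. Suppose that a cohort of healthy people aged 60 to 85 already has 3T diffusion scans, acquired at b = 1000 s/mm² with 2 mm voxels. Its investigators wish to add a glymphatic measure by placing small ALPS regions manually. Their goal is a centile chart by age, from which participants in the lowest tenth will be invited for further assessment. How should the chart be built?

The usual approach is to place regions on colour FA alone and chart the result, but this conceals how much the values depend on placement. In healthy older adults, avoiding voxels with very unequal radial diffusion lowers ALPS by roughly 0.1 and usually narrows its spread somewhat, while leaving mean FA almost unchanged. The invitation threshold could therefore move, as could the people below it.

Prepare a second colour map in which voxels are black wherever the middle eigenvalue exceeds 1.8 times the smallest. Without seeing participant details, place 2 × 2 voxel projection and association regions bilaterally on each map, at the level of the ventricular body and clear of any black. Calculate (Dxx,proj + Dxx,assoc) / (Dyy,proj + Dzz,assoc) from each set.

Tally black voxels in the ordinary regions by age band. If they are nearly absent, one ordinary chart suffices. Otherwise, publish two. Masking has not been shown to improve accuracy, so its chart remains a sensitivity analysis unless multi-fibre fits in a few scans locate left–right fibres mainly in those voxels. Score each participant against the chart made with matching placement, and identify anyone whose invitation depends on the choice.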